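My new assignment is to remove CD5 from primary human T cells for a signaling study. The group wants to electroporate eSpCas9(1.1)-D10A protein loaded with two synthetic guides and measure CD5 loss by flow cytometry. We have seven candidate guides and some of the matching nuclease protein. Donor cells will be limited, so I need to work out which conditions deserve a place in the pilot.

Above all, I need to reserve cells for comparing guide pairs with the actual nickase. Keeping only the nuclease winners would be cheaper, but in human cell lines given plasmids, guides that barely work with eSpCas9(1.1) can succeed as half of a D10A pair. I cannot assume that carries over to protein delivery in primary cells, so my pilot will test it here.

A small nuclease run will tell me which guides are strong. I will set each weak one opposite a strong one, with PAMs directed outward and a separation of about 100 bp or less. Beside those pairs I need each guide alone with nickase, the weak guide with nuclease, a non-targeting sample and a pair already known to work. I will hold total ribonucleoprotein constant.

A pair that clearly beats both single nicks and the weak guide's nuclease result stays in contention. If it falls short, I will try another partner or nickase before redesigning, unless a failed positive control points to the assay. The pair that removes CD5 best goes into the signaling study.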